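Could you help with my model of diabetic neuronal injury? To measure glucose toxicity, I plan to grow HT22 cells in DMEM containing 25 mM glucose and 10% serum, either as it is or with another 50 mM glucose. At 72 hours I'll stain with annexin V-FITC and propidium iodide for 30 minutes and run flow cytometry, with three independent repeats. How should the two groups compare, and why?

Let's start with the glucose. We are comparing 25 with 75 mM, so our control already sits well above physiological levels, although HT22 cells are adapted to it. Hexokinase is essentially saturated, so tripling glucose won't triple glycolysis. The excess can still enter the polyol pathway, consuming NADPH, or form reactive carbonyls and glycate proteins. Over 72 hours, that gives us a plausible route to oxidative stress, mitochondrial injury and apoptosis.

Most of the added glucose stays in the medium, so could we simply be killing cells osmotically? We are adding about 50 mOsm/kg to roughly 330, a rise of around 15%. Cultured cells generally restore their volume and adapt to that, with substantial killing more typical at roughly 450 to 500 and above. HT22 would have to be unusually sensitive for osmolality alone to cause extensive death, though it could account for part of a small difference.

Now we follow an injured cell to the cytometer. It exposes phosphatidylserine, rounds up, detaches and eventually admits propidium iodide. If we discard the medium, or gate out shrunken cells as debris, we could lose much of the effect. Harsh detachment does the opposite, making healthy cells stain. We avoid most of this by pooling floating cells with gently harvested adherent ones, keeping the scatter gate generous and staining in calcium-containing buffer.

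We should therefore expect more apoptosis at 75 mM, most plausibly through oxidative and glycation stress, with a moderate rise in both annexin-positive, PI-negative and double-positive cells, and most cells still alive. We should seed so that controls remain subconfluent at 72 hours and compare total annexin-positive fractions. Adding a group with 50 mM mannitol in the same medium would measure the osmotic share, and I expect it to lie nearer the control.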